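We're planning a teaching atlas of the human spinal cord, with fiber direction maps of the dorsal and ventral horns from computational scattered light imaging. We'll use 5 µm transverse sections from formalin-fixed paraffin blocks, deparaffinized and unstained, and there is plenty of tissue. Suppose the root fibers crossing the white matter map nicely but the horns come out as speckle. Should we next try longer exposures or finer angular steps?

Both of those adjust the recording, while your preparation alters what the fibers are sitting in. An image made from scattered light needs a refractive index mismatch within the specimen. Where processing has left too little, collecting more light or more angles is unlikely to make up for it.

In your sections the paraffin probably supplies much of that mismatch. Without it, unstained tissue is nearly transparent, and although white matter still maps, gray matter gives noise. Speckled horns would fit that pattern, and your atlas could wrongly teach that their fibers have no preferred directions. Staining offers only a partial rescue, whichever dye you pick.

I would cut new sections and scan them with the paraffin left in, which gives strong scattering and access to gray matter too. That advice rests on limited experience with brain, so confirm it in cord against a dewaxed neighbor. Dry the slides without melting the wax, skip all solvents, and keep ordinary 10–15° steps. Expect to shorten the exposure, perhaps more than tenfold, and set it on the waxed slide. Look for reproducible, coherent directions in the horns, and only afterward stain that section for your anatomical labels.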